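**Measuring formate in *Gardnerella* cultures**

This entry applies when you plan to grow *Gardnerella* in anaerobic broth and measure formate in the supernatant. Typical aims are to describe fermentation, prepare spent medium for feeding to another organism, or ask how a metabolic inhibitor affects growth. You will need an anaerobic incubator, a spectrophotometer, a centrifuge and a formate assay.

1. **Start with a known producer, such as *G. vaginalis* UPII 315-A.** This choice matters most. The customary reference, type strain ATCC 14018, does not secrete measurable formate. Relying on it gives a false picture of the species and can hide cross-feeding. Its growth is also less sensitive than that of UPII 315-A to hypophosphite, which blocks formate production.

2. **Test any other stock beside the producer.** Set up three cultures of each in the medium your experiment will use, because a species name does not guarantee secretion. NYCIII with an enzymatic assay works, although it has not been shown to outperform the alternatives.

3. **Incubate anaerobically for 48 h at 37°C.** Include uninoculated medium so that you can measure the background.

4. **Read OD600, pellet the cells and assay the supernatants.** Subtract the medium value from each, since only the increase can be credited to the bacteria.

5. **Check that the run is valid.** Both strains must have grown well, and the control must have released formate. Otherwise a negative could reflect the conditions or the assay, and you should repeat the run after correcting them.

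6. **Treat pyruvate as an optional way to raise a producer's output.** About 9 and 83 mM sodium pyruvate are reasonable amounts to try, and most producers respond. Keep an unsupplemented culture, since certain isolates, including some *G. piotii* and *G. swidsinskii*, grow less and make no extra formate. Supplementation does not restore secretion in ATCC 14018.

7. **Record yields by strain.** One isolate's output may differ from that of its relatives. If you move on to another product, measure that in your stock too.

8. **Choose on the result.** Keep a candidate that secretes formate, whether or not it is a type strain. If it secretes none, try your experiment with UPII 315-A first.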